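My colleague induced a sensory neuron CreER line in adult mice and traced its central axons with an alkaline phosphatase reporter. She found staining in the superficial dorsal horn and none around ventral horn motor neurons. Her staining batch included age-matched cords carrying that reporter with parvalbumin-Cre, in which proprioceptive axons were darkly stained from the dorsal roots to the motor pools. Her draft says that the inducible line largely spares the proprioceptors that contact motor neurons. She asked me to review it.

Her interpretation is sound. The thing to ask about an unstained target is whether the reporter could have revealed its inputs had they recombined. Some reporters barely label particular cell types, making a broad driver look selective in animal after animal. When the supposedly excluded cells have never been seen with a reporter, I would ask for a test where they are abundantly tagged and a repeat induction with a reporter at another locus.

Here the parvalbumin-Cre cords provide the needed evidence. They carry the same reporter, went through the same staining, and display the very axons she wants to exclude. Those fibers can be followed from the dorsal roots, so processes of local spinal neurons do not explain the positive signal. Substantial tagging of these proprioceptors by her inducible line would therefore have been visible.

I recommended that she finish her usual scoring across spinal levels, show the two genotypes side by side, and keep the conclusion with her dose and induction age stated. Breeding in another reporter would add little.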